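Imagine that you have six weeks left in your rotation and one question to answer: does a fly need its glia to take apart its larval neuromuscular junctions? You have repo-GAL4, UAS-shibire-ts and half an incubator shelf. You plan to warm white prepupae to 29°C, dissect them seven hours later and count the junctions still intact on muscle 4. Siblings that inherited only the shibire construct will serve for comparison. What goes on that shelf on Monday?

Put in the driver crossed to your background strain, right beside the other crosses. On its own, repo-GAL4 can leave roughly 50-70% of junctions intact, while those UAS-only siblings look almost normal. Most of your apparent glial requirement could come from the stock. Warm and score all three genotypes together, then subtract the higher control's arrested proportion from the experimental one. That range comes from a single laboratory, so measure your own baseline. If it is high, backcross or change drivers, because dissecting more pupae will not lift the ceiling.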